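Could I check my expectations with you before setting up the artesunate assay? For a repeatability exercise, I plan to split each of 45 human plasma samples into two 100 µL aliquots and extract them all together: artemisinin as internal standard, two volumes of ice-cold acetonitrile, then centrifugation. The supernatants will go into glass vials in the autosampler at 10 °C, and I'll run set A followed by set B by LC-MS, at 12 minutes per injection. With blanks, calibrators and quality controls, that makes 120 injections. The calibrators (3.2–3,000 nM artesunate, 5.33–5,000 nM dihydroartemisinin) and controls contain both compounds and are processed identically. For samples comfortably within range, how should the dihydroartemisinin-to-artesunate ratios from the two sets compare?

Your run lasts 24 hours, and paired aliquots will be injected about 9–12 hours apart, so what matters is how much an extract changes over that gap.

Artesunate can hydrolyse to dihydroartemisinin, but precipitation removes most esterase activity, and chemical hydrolysis is slow in two-thirds acetonitrile at 10 °C. My rough estimate is around 1% conversion over the gap. That would raise a molar ratio of 1 by about 2%, and a ratio of 5 by just over 1%, against ordinary assay scatter of 5–10%. Shifting a ratio of 1 by 15% would take about 7% conversion. Only artesunate-rich samples, such as those drawn just after intravenous dosing, are sensitive: a ratio of 0.1 would rise by about 11%.

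Dihydroartemisinin also has two interconverting epimers, whose balance can keep shifting after transfer into cold acetonitrile. This conserves the total, but can change the smaller peak considerably in proportion, so avoid quantifying on that peak alone. Check in your early and late controls that the major peak, or the sum if you use it, holds steady. Evaporation and internal standard drift largely cancel from the ratio.

I would expect the two sets to agree within assay precision, with B/A close to 1 and at most a few percent upward bias for typical samples. Your planned order is reasonable, with controls spread through the run and the epimers integrated consistently.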